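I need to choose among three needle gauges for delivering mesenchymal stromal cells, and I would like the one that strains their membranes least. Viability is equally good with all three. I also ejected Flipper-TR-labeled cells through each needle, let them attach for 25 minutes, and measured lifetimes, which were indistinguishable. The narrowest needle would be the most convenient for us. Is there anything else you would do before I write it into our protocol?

Yes, repeat the comparison with immediate fixation, since 25 minutes could erase any differences. Prestained cells fixed while stretched can keep their longer lifetimes.

Load 1 µM probe for 40 minutes at 37 °C, then eject directly into paraformaldehyde (4% final, 15 minutes, room temperature), matching the timing across needles. Favor the gauge with the smallest rise over identically fixed, unejected cells.

Retention is not established for your cells, so also fix an isotonic sample and one still swollen in half-strength buffer. Unless the swollen sample reads higher, a tie between needles tells you nothing.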